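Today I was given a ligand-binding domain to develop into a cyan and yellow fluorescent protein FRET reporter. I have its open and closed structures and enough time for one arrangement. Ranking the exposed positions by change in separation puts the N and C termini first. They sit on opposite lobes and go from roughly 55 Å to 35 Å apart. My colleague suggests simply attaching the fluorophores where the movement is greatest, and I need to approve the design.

My colleague is right. Chasing movement causes trouble when it means inserting two bulky proteins into loops, risking folding and closure, while overlooking adjacent termini that might signal through rotation. Here the largest movement is at the termini themselves, so following it requires no insertion and overlooks no such option. I will fuse the donor and acceptor to the ends through short linkers and record spectra with and without ligand. Closure should lower donor emission and raise acceptor emission, though I will accept a reproducible opposing change of either sign before optimising and calibrating as usual.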